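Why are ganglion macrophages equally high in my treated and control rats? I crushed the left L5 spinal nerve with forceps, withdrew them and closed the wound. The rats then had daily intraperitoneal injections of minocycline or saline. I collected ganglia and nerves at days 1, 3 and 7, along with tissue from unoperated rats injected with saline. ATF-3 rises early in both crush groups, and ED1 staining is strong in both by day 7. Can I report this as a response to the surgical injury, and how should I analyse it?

Start by checking what your two operated groups shared besides the operation, because that decides what their common rise means. If both had received a collagen sponge as a drug carrier, the soaked sponge could have recruited macrophages to nearby ganglia and nerves, probably even without touching them. High ATF-3 would not exclude that, since it can be just as high after surgery without an implant.

Your drug went in by intraperitoneal injection, and the crush left no material at the nerve. The saline crush animals therefore show the effect of the operation itself, and the unoperated rats account for the injections. Your reading is sound, and the standard analysis will do.

1. Code the slides so that the person counting does not know the group. Use the same staining threshold and section sampling throughout.

2. Count ED1-positive cells and divide by tissue area. Do this separately for ganglion and nerve, sampling the nerve at a consistent distance from the crush. Score ATF-3 as the percentage of neurons with positive nuclei.

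3. Average the sections within each rat, since the animal is your experimental unit.

4. At each time point, calculate saline crush minus unoperated. This is the effect of the surgical injury, including both exposure and crush.

5. At each time point, calculate minocycline crush minus saline crush. This is the treatment effect. Give confidence intervals, and adjust for testing several days.

6. Plot the two markers over time. ATF-3 commonly rises before macrophages become prominent, so the lag you see is expected.

If the numbers agree with the staining, report that the crush operation induced ATF-3 and macrophage accumulation, with no detectable change from this minocycline regimen. Avoid claiming that the groups are equivalent unless the interval excludes a difference you would care about. ED1 counts also do not tell you whether the cells are harmful, as macrophages clear debris and support repair after a crush.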